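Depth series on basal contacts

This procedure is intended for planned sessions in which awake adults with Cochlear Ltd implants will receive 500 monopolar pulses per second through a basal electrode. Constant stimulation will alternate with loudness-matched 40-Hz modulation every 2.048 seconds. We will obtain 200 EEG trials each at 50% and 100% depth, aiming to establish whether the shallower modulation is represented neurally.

Modulation can leave two neural signatures: a brief change response and a steady-state response locked to its cycles. With apical stimulation at 900 pulses per second, adult Cochlear Ltd users usually show only the second at half depth. That is not established for our electrode and rate, but the same pattern would make change-only scoring miss real encoding.

1. Pilot a few users and confirm that they hear the switch, so that a blank trace can be interpreted.
2. Sample at 262.144 kHz and interpolate linearly from −100 to +900 µs around pulse onsets, because artifact resembles locking. Use the opposite mastoid against Cz, as same-side channels stay contaminated.
3. Score both signatures from identical trials, since either can be weak. Run Hotelling's T² at 0.05 on complex 40-Hz coefficients and on onset waveforms low-passed at 14 Hz.
4. Measure everyone's latency, because artifact lies near zero and neural activity around 30–50 ms. Take 300 full-depth, 1.024-second epochs each at 34, 37, 40 and 43 Hz. Regress unwrapped phase lag in degrees on frequency, and divide the slope by 360 for seconds.
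5. Decide from the 50% result. If a change response appears, test both measures at shallower depths. If only neural locking appears, use it as the evidence of encoding. If neither does, move to behavioral testing.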